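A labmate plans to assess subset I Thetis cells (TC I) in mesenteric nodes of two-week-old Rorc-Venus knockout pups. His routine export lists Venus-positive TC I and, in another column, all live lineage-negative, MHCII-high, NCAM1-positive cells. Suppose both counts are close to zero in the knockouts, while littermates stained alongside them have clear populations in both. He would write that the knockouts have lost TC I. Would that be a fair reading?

He should go ahead and call that a loss of TC I. The claim would be unsafe if it rested on Venus alone, since about 40–50% of TC I in such nodes normally lack the signal, and reduced expression could mimic missing cells. His second column, though, counts lineage-negative, MHCII-high, NCAM1-positive cells with no Venus requirement. Cells that had merely dimmed their reporter would still appear there. With that gate nearly empty only in knockouts, he can report the loss and show both columns as support.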